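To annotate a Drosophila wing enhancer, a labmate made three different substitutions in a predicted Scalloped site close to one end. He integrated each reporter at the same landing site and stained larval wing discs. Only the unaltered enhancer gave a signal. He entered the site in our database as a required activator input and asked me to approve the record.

An enhancer silenced by several independent substitutions can still tolerate losing that entire region. Local damage may disable the remainder, or deletion may remove both an activator and its opposing repressor. Hold the record until he compares his mutants with nested truncations past the site. If expression survives truncation, he should invert 50–80 bp around the site, with and without a substitution. Activity in both supports local disruption. Before rejecting activation, especially without rescue, he should mutate neighboring sites alone and with the substitution. Increased or recovered staining suggests a repressor.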